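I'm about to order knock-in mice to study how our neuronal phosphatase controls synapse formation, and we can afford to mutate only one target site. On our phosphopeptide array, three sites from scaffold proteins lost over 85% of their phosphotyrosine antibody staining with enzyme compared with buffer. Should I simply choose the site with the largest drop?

Staining falls both when phosphate is removed and when bound enzyme hides it, so your largest drop could mark a site that is never hydrolyzed. Before ordering mice, rerun the array with equally concentrated inactive mutant, and probe for retained enzyme. Shared hits need investigation, since cysteine mutants can trap substrates. Then incubate all three peptides in solution with active enzyme, alongside a random non-hit and a known substrate, and follow product formation by HPLC. Consider only sites that yield product, and confirm your choice in neurons first.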